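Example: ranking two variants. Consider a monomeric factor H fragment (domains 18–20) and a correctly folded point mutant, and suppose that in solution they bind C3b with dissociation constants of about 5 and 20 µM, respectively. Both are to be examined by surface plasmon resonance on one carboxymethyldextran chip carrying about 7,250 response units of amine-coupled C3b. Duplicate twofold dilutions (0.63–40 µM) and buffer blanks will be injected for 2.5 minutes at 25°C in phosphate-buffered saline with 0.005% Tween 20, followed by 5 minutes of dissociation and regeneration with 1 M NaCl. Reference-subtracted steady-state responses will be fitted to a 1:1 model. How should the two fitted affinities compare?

Let's start with how much of each binding curve we cover. At steady state, occupancy is C/(C + Kd). From 0.63 to 40 µM, we take the wild type from about 11% to 89% occupancy and the mutant from about 3% to 67%. Both series pass their midpoints, and interactions this weak usually equilibrate and dissociate within seconds, so our timings are generous.

Now we should ask whether amine coupling distorts the comparison. It attaches C3b through various lysines, so some binding sites will be hidden or damaged. A lost site lowers the maximum response without changing the Kd of the remaining ones, and both variants see the same surface. To erase a fourfold difference, coupling would have to create a large population of sites that still bind but no longer sense the mutation. Modest heterogeneity is likely, but nothing here suggests anything that selective.

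What about the heavy loading? With a fragment of roughly 21 kDa and C3b at roughly 180 kDa, we get a theoretical maximum near 850 RU, and probably a few hundred in practice. Transport limitation and rebinding could distort rate constants, but they do not move an equilibrium plateau. Our fragment is also monomeric, so we expect little avidity from neighbouring C3b molecules.

Finally, the mutant does not saturate, so we extrapolate its maximum response further. Reaching two-thirds occupancy still gives enough curvature to resolve a fourfold difference, and since the variants have almost identical masses, we can check that their fitted maxima agree.

We should therefore see the wild type bind about four times more tightly, with fitted Kd values near 5 µM and 20 µM. The absolute numbers may shift somewhat on the surface, and the mutant's will be less precise, but the ranking should hold.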